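Can waiting longer give you less to see? In pooled stem cell screens, potent differentiation factors change gene expression within a day. Their cells then divide slowly and die more often, so a harvest several days later loses strong hits.

In rats, tiny fibrin clots injected towards the brain block vessels, yet can be gone by the next day, through a route still undetermined. An empty brain hides a successful delivery. Both fields risk reading vanished evidence as no effect.

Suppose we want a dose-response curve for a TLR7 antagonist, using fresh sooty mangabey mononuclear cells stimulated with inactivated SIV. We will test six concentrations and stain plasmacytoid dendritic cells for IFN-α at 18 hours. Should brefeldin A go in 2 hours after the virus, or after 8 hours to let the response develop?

Waiting again gives the evidence time to depart, this time by secretion. Our uninhibited responders are the strong hits, and their emptied interiors are the clot-free brain. With control wells near background, we would have little signal to inhibit and might discard a good antagonist.

Unlike those fields, we can keep our late harvest, provided we trap the product early. Mangabey IFN-α induction is already strong at 2 hours and wanes sooner than in rhesus macaques, so take the first option. Add brefeldin A at 10 µg/mL at 2 hours in every well, and confirm that virus alone stains well above unstimulated background before fitting the curve.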